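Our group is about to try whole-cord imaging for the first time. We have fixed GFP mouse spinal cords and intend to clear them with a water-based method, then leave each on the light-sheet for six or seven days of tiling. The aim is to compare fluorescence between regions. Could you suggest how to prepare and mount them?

Make 1% EDTP (Quadrol) part of your medium from the outset. In ordinary matching solution, cord regions reached late in the week come out dimmer, which you could misread as weaker expression. With EDTP, GFP appears to hold its brightness over a run of that length.

Delipidate the cords, then soak them in 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine and 1% EDTP, all by weight in water. Set some of this mixture aside to make your 2% embedding agarose, so that the gel contains the additive too. Supplementing an aqueous chamber bath might also limit washout, though nobody has shown that it is needed.

Before the long scan, verify the refractive index of the finished medium and see whether the cord has changed size. Choose the weakest illumination that resolves your cells, since heavy exposure will still bleach them.

Your sample is one in which this treatment is known to work, so mount the first cord with EDTP in both liquid and gel.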